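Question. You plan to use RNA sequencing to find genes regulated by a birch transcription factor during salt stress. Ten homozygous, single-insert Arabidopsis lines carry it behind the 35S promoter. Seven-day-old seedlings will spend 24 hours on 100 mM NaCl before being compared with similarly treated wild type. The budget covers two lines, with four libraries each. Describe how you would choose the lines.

Model answer. Segregation could dilute the signal in pooled seedlings, but these lines are homozygous.

What matters more is that the gene has to act in plants whose physiology has been deliberately changed. Transcription and RNA turnover can both shift with a treatment, so abundance beforehand may be a poor guide to abundance afterwards.

Here the obvious choice, the strongest expressers on ordinary plates, might have little birch transcript left at harvest. Real targets could then go undetected, and the factor would appear to contribute little to the salt response. Such a loss can occur with 35S constructs, although nobody knows how commonly.

I would therefore choose by expression under salt. Before making libraries, I would give seven-day-old seedlings of all ten lines and wild type 24 hours of either 100 mM NaCl or mock treatment, with at least three independent pools of each. Using qPCR references that are stable in salt, I would calculate ΔCt as transgene Ct minus mean reference Ct. Retention is 2^−(salt ΔCt − mock ΔCt), and any drop should be judged against replicate variation. I would sequence the two lines with the lowest salt ΔCt, and report their retention with the gene lists.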